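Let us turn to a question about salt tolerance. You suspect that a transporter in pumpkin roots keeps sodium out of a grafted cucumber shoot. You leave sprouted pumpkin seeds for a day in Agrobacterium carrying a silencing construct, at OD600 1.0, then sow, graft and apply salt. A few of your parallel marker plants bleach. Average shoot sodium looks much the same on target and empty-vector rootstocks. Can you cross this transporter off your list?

You cannot, because most of those rootstocks may never have been silenced. Look at the density. We use 1.0 for infiltrating leaves, but these seeds sat in it all day. With exposure that long, more bacteria can mean severalfold fewer silenced plants. If only a quarter of your roots respond, the average shows only about a quarter of the real effect.

So repeat the experiment, starting at 0.4. Multiply your final volume by 0.4, divide by the stock OD600, and top up that amount of stock with inoculation buffer. Soak for one day and sow. You may feel like reaching for the vacuum pump or a surfactant, but settle density first, because soaking alone can be enough.

Nobody should promise you that 0.4 is best for pumpkin. Check replicate batches from 0.2 to 1.0, each with a matching empty-vector control, and take whichever gives the most usable silenced seedlings per seed. Then confirm knockdown in the roots by RT-qPCR at grafting age. Only then can shoot sodium answer your question.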